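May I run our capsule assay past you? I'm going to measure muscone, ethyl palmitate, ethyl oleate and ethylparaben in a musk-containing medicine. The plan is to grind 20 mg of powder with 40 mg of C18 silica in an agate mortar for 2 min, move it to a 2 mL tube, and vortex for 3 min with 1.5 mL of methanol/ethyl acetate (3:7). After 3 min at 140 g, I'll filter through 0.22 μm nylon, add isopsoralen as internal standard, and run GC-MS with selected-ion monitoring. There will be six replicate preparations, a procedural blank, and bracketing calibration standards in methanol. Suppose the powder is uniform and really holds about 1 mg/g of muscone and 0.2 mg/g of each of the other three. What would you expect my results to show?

Your 20 mg portion holds about 20 µg of muscone and 4 µg of each other analyte. In 1.5 mL, that gives roughly 13 and 2.7 µg/mL, which is comfortable for selected-ion monitoring.

Because the internal standard goes in after filtration, it cannot correct for earlier losses, so those deserve a look. C18 holds these compounds strongly from water, but methanol with 70 percent ethyl acetate is a very strong eluent, and you have nearly 40 µL per milligram of sorbent. Losing even a tenth would require appreciable retention, which is unlikely in that solvent. Nylon can bind parabens from aqueous solution, but should take up little here. Liquid left in the pellet has the same concentration as the rest, so it costs nothing if you add the standard to a measured aliquot and calculate from the full 1.5 mL. Polished agate should retain only a few percent of the powder with careful transfer. Muscone, despite its smell, boils above 300°C, and two minutes of grinding on C18 with no drying step should remove very little.

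The other consideration is that your calibrants are in clean methanol while your samples contain ethyl acetate and matrix. That can alter inlet transfer, particularly for phenolic ethylparaben, which may read somewhat high when matrix masks active sites. At these concentrations, with a clean deactivated liner and an internal standard, I would expect a modest effect, perhaps of the order of 10 percent. A spiked extract would show its size.

I would expect results close to the true contents, about 1 mg/g for muscone and 0.2 mg/g each for ethyl palmitate, ethyl oleate and ethylparaben. As rough estimates, recoveries should be around 90 to 110 percent, with the six preparations agreeing within 5 to 10 percent and a negligible blank. The plan is reasonable as it stands.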